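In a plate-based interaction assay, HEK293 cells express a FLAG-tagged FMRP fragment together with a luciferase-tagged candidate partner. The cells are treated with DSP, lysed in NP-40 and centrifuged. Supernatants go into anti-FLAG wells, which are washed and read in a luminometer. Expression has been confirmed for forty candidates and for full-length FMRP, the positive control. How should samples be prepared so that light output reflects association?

The customary 1 mM DSP is meant to preserve binding, but it can remove the bait before it reaches the plate. Below well saturation, signal is roughly proportional to B × s × c, where B is total bait, s is its soluble fraction, and c is the fraction of captured bait retaining a partner. DSP may raise c, but it can collapse s, probably by interlinking RNA-protein assemblies. A true partner then reads as negative.

It follows that dose should increase only while s holds steady. That limit can lie 100-fold below standard, beyond the reach of a few twofold dilutions.

Using the positive control, center a pilot on 10 µM, testing 0, 0.5, 1, 5, 10, 25, 50 and 100 µM for 30 minutes at room temperature. Quench with Tris, lyse and spin. Blot equal cell equivalents of both fractions under reducing conditions, and select the last dose before either protein's pellet-to-soluble ratio clearly increases. The window is uncertain for expressed bait, so follow the pilot, and compare luminescence with uncrosslinked wells to check for any benefit.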